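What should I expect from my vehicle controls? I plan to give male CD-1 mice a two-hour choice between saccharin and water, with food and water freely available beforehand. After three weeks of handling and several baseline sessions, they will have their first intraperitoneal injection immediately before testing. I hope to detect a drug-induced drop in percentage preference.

Best answer: People will ask about thirst from deprivation, but your mice have free access.

Look instead at dividing by a quantity that the procedure might alter. If the divisor grows, the answer shrinks even with a constant numerator. Microscopists see something comparable with the calcium dye Fura-2, whose two signals can fade unequally, shifting their ratio without any calcium change.

Your divisor is saccharin plus water. In C57BL/6 males offered sucrose, an unfamiliar injection can raise water intake alone, probably through stress. I suspect your controls could lose preference too, mimicking anhedonia, but your strain and sweetener need checking.

Compare both volumes after saline with three or four uninjected sessions. If water rises, inject vehicle before sessions on consecutive days, allowing about two weeks. Steady saccharin drinking doesn't demonstrate readiness, so wait until water intake on injected days is back within its baseline range.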